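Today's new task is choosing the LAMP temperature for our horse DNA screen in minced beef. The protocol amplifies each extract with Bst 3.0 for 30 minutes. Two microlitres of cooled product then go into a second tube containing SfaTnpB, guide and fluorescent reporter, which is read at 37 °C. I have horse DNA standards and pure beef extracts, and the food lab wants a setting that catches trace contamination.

Most people would begin with a gradient across LAMP's normal 50–65 °C range, and that is right here. It runs too hot when a moderately heat-tolerant nuclease shares the amplification tube, where preserving cleavage outweighs yield. Our SfaTnpB only meets cooled product and works at 37 °C, so it never experiences the LAMP temperature. I will run the usual gradient with replicate horse DNA dilutions, beef-only extracts and water controls. Then I will keep the temperature that consistently detects the least horse DNA while both kinds of control remain negative.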